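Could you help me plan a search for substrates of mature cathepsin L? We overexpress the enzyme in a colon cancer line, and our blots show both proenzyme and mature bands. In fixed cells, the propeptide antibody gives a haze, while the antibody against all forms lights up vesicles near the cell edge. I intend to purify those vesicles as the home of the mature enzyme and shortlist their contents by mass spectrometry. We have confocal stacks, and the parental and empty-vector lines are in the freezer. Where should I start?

Start by testing whether those vesicles hold mature enzyme, because your whole shortlist depends on it. The same staining pattern can occur in cells with no detectable cleaved protein. A blot unfolds the proenzyme, but in a fixed vesicle its conformation or a binding partner may hide the propeptide. You could end up cataloguing the neighbors of a proenzyme.

1. Find a control, which matters more than anything else here. Run your frozen lines on a reducing blot and choose one with proenzyme but no detectable mature band. If neither qualifies, look for another line. Inhibitor-treated cells must pass the same test, since cleavage can continue under inhibition.
2. Stain the control and your overexpressing cells with both antibodies and a vesicle marker. Keep staining and imaging identical.
3. Sum each z-stack and outline each cell's cytoplasm, excluding the nucleus. Score how punctate each stain is as 100 × standard deviation / mean pixel intensity. Also calculate each stain's Pearson correlation with the marker in three dimensions.
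4. Using means from at least three independent cultures, compare the gap between antibodies across lines. If the control also has the gap, your images cannot identify mature enzyme. A gap that appears only with cleavage supports your reading.
5. Confirm that reading by blotting the isolated vesicles or staining with a validated antibody against the cleaved end.

The evidence for masking is indirect and comes from one cell background. Trace cleavage or off-target staining could also produce a gap, so test both antibodies in knockout cells. If your construct comes from another species, check that they recognize both versions.

If you have no suitable control, or it shows the mismatch, describe the vesicles as containing cathepsin L without an accessible propeptide epitope, which may be mature, masked, or both. Hold off on the substrate search until direct confirmation settles which.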